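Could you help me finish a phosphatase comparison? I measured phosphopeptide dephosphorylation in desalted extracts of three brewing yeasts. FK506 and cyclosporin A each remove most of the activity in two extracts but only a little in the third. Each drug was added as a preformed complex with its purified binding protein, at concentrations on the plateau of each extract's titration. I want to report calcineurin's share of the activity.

Use the standard subtraction. In living cells, both drugs can understate a tolerant strain's dependence if entry, retention or partner supply falls short, which calls for deletions and liquid growth checks. You added saturating, ready-made complexes to extracts, so those barriers are absent.

Take blank-corrected initial rates and calculate the share as (vehicle rate − inhibited rate) / vehicle rate. Do this separately for each drug, and give the variation across independent extracts. Report that calcineurin contributes a smaller share of the activity against this substrate in the third extract.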